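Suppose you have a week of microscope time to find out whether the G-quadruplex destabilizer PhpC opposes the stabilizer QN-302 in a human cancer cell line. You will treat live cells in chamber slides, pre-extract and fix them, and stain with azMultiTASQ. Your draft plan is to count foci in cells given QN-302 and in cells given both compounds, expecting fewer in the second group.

**1. Why can the draft comparison give the wrong answer?**

It assumes that PhpC adds no foci of its own. In HeLa cells stained this way, about 5 h with 20 µM PhpC raises cytoplasmic foci roughly four- to fivefold. The nuclear rise is smaller and less certain. A difference between your two groups would mix any such baseline shift with a change in the response to QN-302, so a high combination count would not show that PhpC had failed. In another line, treat the baseline as unknown until you measure it.

**2. How should you set up and analyse the slides?**

Assign chambers to no treatment, QN-302 only, PhpC only and both compounds. Start with 20 µM PhpC for 1 h, then add 20 nM QN-302 for 4 h, keeping the same timing in the single-compound chambers. Extract, fix, stain and image all chambers identically. Using fixed thresholds, count nuclear and cytoplasmic foci separately, and calculate two ratios for each compartment:

- Response without PhpC = QN-302 only ÷ untreated.
- Response with PhpC = both compounds ÷ PhpC only.

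Where the two baselines differ, also subtract each from its treated count to obtain the number of foci gained.

**3. If the response with PhpC is smaller, what else do you need before concluding that it opposes QN-302?**

You need a second readout. Stabilizers do give smaller fold rises after PhpC in HeLa cells, but a larger denominator shrinks a ratio even when the same number of foci is gained. Repeat all four conditions with γH2AX immunostaining, which reports DNA damage rather than G-quadruplex folding. In HeLa cells, PhpC alone leaves this marker unchanged and roughly halves the fold rise caused by a stabilizer. Look for that pattern, and on finding it, report that PhpC reduces QN-302-induced damage, with all four G-quadruplex counts shown alongside.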